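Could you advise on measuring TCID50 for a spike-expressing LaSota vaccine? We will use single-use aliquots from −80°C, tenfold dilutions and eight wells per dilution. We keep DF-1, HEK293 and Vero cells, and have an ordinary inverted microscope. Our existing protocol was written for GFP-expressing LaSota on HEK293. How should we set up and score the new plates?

Most people would worry about repeated thawing, but your single-use aliquots settle that. I would look at the step between an event and its becoming visible. When detection requires a further response from the cell, genuine but mild events go uncounted.

Immunologists meet this when T cells recognise normal tissue and release their granules, yet make hardly any of the cytokine TNFα, probably because that takes stronger stimulation. A cytokine test alone wrongly clears them.

Your event is infection, and the further response is visible damage. The spike construct may merely round isolated HEK293 cells, although the GFP version reads adequately there. DF-1 may show nothing. Each overlooked well would cost about 25% of your titre.

Use adherent Vero, seeding 15,000 cells per well in 100 µL of serum-free VP-SFM with glutamine. Next day, replace this with 100 µL of diluted virus containing 1 µg/mL TPCK-trypsin, giving mocks the same trypsin. Incubate at 37°C and score aggregates or monolayer disruption on days 4 and 7. Keep to that medium, which also affects visibility, and learn the positive appearance from the vaccine itself.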